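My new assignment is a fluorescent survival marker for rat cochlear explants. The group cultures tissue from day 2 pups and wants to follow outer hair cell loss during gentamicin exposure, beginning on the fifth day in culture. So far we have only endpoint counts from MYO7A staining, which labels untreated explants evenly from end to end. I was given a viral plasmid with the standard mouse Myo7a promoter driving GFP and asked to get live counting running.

Gentamicin tends to damage basal outer hair cells first, so those are the cells I most need to see. That makes this plasmid a poor bet. In mice, its promoter tracks just the canonical Myo7a isoform, running strongly in inner hair cells, weakly in apical outer hair cells and hardly at all in basal ones. Our even staining is no reassurance, since the antibody adds isoforms together. Cells that never turned green could end up counted as dead.

I cannot assume rat tissue behaves identically, but viral versions are already unreliable in mouse outer hair cells. I will change the promoter and work in this order.

1. I will define the target as outer hair cells in every turn, visibly labeled by the fifth culture day.
2. I will look up alternative transcription starts for each candidate gene in rat and mouse, match each fragment to its transcript, and look for reporter data on that exact fragment.
3. I will build GFP vectors with Pou4f3 and Myo15 regulatory elements, since our rats carry no Cre. Both are only candidates. A CAG-GFP vector in the same capsid will show whether the virus reaches the base.
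4. I will check onset by imaging daily. A prestin driver starts postnatally and may be too late for tissue this young.
5. I will fix untreated explants on the day dosing would begin, stain for MYO6, and image apical, middle and basal regions without changing settings.
6. I will score inner and outer hair cells separately, calculating GFP-positive cells over all MYO6-positive cells, and GFP intensity over MYO6 intensity. MYO6 is steady along the mouse cochlea, and I will confirm that in rat.

It is tempting to clone the region about 10 kb downstream in mouse Myo7a, where a shorter isoform probably starts. However, its role in basal cells is inferred, and it is not a validated promoter. Dosing can wait until one replacement labels basal outer hair cells reliably.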